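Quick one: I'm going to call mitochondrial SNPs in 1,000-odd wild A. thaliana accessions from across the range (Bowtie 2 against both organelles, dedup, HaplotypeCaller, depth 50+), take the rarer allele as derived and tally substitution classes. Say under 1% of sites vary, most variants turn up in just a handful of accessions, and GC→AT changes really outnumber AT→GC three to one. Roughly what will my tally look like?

Each substitution must be mapped, called and assigned a direction before it reaches the tally. At mapping, including both organelles diverts most plastid reads. Reads from nuclear copies of mitochondrial DNA can still align, but true mitochondrial reads usually outnumber them heavily, so they should seldom alter an accession's majority allele at depth 50 or more. Deduplication and depth filtering discard some data, with little reason to favour either direction strongly.

At the last step, a substitution is counted backwards if its derived allele has spread to more than half the accessions. Here most variants occur in a handful out of about 1,000, so reversal would require the new allele to have nearly swept the whole range. That should be uncommon, and with under 1% of sites varying, repeat mutation adds little. Reversing 2% of calls would turn 75:25 into 74:26, and reversing 5% would give about 2.6:1. Reaching even 2:1 would take one reversal in six.

The tally should therefore show GC→AT outnumbering AT→GC by close to three to one, roughly 2.6–3:1 before sampling noise. Taking the rarer allele as derived is sound for this purpose.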